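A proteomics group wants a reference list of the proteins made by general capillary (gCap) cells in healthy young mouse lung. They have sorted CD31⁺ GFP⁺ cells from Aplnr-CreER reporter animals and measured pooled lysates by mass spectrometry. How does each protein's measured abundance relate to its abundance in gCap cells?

A lysate averages its contributors. Let f be the share of material from arterial and venous cells, v a protein's abundance in them, and g its abundance in gCap cells. The measurement is

B = (1 − f)g + fv.

Reading B as g requires f(v − g) to be negligible. However, this driver places about 4% of its labeled cells in veins and arteries, large ones included. If f were 0.04 and v were 50g, B would be nearly 3g. That f is only illustrative, since microscopy can miss tiny vessels and the purity of the sort has not been measured.

For a shared capillary marker such as Gpihbp1, v can approach g, so B reveals little about f. For a contaminant marker, g is near zero, so B tracks f.

The procedure follows. Call the existing lysates gCap-enriched. To lower f, pilot a CD157⁻ Kit-high gate, bounded by fluorescence-minus-one controls. Validate it by checking that Slc6a2, Amigo2 and Gja5 transcripts fall relative to the parent population, and then collect cells for the reference list.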